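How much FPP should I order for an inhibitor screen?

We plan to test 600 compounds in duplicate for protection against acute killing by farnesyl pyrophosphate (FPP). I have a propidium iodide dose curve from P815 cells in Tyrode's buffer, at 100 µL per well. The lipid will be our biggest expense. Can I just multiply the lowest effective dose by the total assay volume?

The dose such a curve gives depends on the buffer, because FPP needs calcium to kill but can precipitate in calcium-containing solutions like Tyrode's. Retitrate before ordering. Wash cells calcium-free, give them FPP in 0.9% NaCl for 10 minutes, then add CaCl₂ to 2 mM and read. Expect detectable death around 9–12 µg/mL instead of 30–60. Budget for the lowest reproducible dose, probably 1.2–3 µg per well, plus controls and waste. Other buffer differences may contribute to the saving, so try both addition orders in saline.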